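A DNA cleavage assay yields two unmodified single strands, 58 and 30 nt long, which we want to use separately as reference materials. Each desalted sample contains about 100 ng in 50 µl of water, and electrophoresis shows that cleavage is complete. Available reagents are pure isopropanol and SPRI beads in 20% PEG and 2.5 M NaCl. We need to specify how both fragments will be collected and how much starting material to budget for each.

The fragments will be captured in two rounds, both at 7.5% PEG. One round at a little over 40% isopropanol might seem sufficient to collect both, but it would miss almost all the shorter strand. Half recovery requires about 39% for 58 nt and about 53% for 30 nt, and this gap permits separation.

For isopropanol percentage Q, total volume is 50/(0.625 − Q/100) µl, of which 37.5% is bead suspension.

1. We will bind at 44% by adding 101 µl of beads and 119 µl of isopropanol. Roughly nine-tenths of the 58-mer should bind, with very little 30-mer.
2. We will transfer the supernatant and bring it to 54.5% with another 133 µl of beads and 222 µl of isopropanol. This should capture a little over half the 30-mer, along with any 58-mer missed earlier.
3. We will wash and elute each bead pellet separately.

Inputs will be budgeted as required amount divided by recovery for each length. Since these recoveries are approximate, we will verify them by fluorometry on individual oligos at each setting and three points either side, then assess both fractions by electrophoresis.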